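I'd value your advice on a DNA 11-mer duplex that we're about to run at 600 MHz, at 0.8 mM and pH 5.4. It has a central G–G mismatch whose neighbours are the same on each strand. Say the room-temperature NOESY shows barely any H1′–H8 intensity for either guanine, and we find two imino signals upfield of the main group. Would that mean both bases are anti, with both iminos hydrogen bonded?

Not on that evidence. Look first at the H8 and H1′ linewidths. Duplexes like yours can give broadened peaks with two upfield iminos, probably because a Hoogsteen pair keeps switching which guanine is syn. That would wash out the syn NOE and leave one visible imino unbonded.

Collect aromatic and imino spectra at several temperatures well short of melting, then repeat the NOESY with short mixing where H8 looks best. If H8 narrows or splits and its H1′ NOE clearly exceeds those of your Watson–Crick guanines, exchange was obscuring a syn base.

Should broadening persist, try N1-methylguanosine in place of one mismatched guanine and look for a downfield C8 shift. Compare both duplexes' iminos at 10°C in 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA, pH 5.4, since methylation could itself induce syn. Apart from the replaced proton, they should nearly coincide before you trust the analogue.

Choose anti–anti if both guanines show sharp peaks, weak NOEs and anti-range C8 shifts. If the peaks are broad, start by testing the exchanging pair.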